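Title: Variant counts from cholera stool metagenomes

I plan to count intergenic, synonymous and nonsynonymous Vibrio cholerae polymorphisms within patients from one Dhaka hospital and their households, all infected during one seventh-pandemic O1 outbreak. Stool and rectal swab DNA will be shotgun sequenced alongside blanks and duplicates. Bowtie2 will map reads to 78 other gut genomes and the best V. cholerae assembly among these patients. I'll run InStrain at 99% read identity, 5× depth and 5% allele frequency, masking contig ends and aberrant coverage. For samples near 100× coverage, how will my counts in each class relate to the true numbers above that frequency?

InStrain identifies a within-sample polymorphism when the reads covering a position support more than one allele. The reference supplies coordinates and gene annotations. A position where all reads agree with each other but differ from the reference is a fixed substitution, which is classified separately.

Could borrowing another patient's assembly misalign reads and create false variants, especially between genes? That would require substantial divergence, such as clustered differences, many indels or differing repeats. Seventh-pandemic O1 strains from one outbreak typically differ by a handful to perhaps a couple of hundred bases in about four million. Even the upper figure is only one difference per 20,000 bases, whereas your identity filter permits one per 100. Almost every read will align just as it would to its own strain, in intergenic and coding regions alike. Mobile elements can vary, but they occupy a small share of the genome, and competitive mapping and coverage masking address the main sources of misplaced reads. The shared reference is suitable.

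At 100×, a 10% allele is expected in ten reads and a 20% allele in twenty, so these will be detected reliably. Alleles close to 5% will fall on either side of the cutoff through sampling, and your duplicates will show how much.

Your intergenic, synonymous and nonsynonymous counts should therefore each approximate the true numbers in the unmasked genome, with no appreciable inflation from the choice of reference.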